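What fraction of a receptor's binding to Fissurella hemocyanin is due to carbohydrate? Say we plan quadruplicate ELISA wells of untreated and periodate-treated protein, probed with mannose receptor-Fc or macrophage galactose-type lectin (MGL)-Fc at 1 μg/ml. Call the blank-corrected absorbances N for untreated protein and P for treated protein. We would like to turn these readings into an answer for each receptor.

Most people would first calculate (N − P)/N. To see what that assumes, build up the signals.

Native binding has a sugar contribution S and a remainder B, so N = S + B. Periodate cleaves vicinal diols into reactive aldehydes and spares residues without them. It destroys some binding, L, and the altered material may contribute new binding, G:

P = S + B − L + G

Hence (N − P)/N = (L − G)/N. Reading this as S/N assumes that all sugar binding is lost and nothing is gained.

On this hemocyanin, oxidation lowers mannose receptor binding but raises MGL binding. For MGL, G exceeds L and the "fraction" is negative. The gain might come from exposed inner galactose, or from aldehydes and crosslinks.

Two readings cannot separate these terms, but a different treatment reveals what is peculiar to periodate. PNGase F, though it also leaves some glycan, lowers mannose receptor binding while keeping MGL near native.

So drop the fraction. Coat native, oxidized and PNGase F-digested protein at equal concentration, and report all three signals for both receptors.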